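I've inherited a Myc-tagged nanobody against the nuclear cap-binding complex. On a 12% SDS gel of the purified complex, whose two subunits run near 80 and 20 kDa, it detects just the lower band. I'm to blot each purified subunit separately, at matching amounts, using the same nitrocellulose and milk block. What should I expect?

I'll be taking an assembly apart, which can destroy binding that depends on the missing portion. Yeast two-hybrid interactions can likewise vanish when a protein's membrane anchor is deleted. A western offers no automatic protection, since a nanobody can give one histone band yet need both H2A and H2B, probably reunited on the membrane.

That reunion requires the partners to land in the same place. Those histones nearly comigrate, whereas my subunits lie far apart, so the lower band is already a test of the small one by itself.

I expect signal from the small subunit and none from the large. I'll run the single lanes as planned, with the complex as positive control.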